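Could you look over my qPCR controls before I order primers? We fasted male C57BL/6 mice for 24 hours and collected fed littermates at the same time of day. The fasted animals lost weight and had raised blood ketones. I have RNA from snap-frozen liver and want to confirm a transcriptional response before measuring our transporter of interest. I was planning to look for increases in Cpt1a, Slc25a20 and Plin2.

Order those primers. These PPARα targets can mislead in mouse blood mononuclear cells, where a 24-hour fast is better confirmed by falling Srebf1, Insig1 and Scd1. That blood cell pattern varies among labs and would need a pilot of your own. Your RNA comes from liver, where fasting induction of PPARα targets is well established.

Normalize each target Ct by subtracting the mean Ct of stable reference genes. Take mean fasted ΔCt minus mean fed ΔCt as ΔΔCt, and check that 2^(−ΔΔCt) exceeds one for each gene.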